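A step that keeps only part of a sample changes its composition whenever the chance of being kept is linked to the trait under study.

Flies without the protein parkin accumulate a chemical tag on damaged mitochondria. Purifying mitochondria by centrifugation conceals most of this build-up, probably because the damaged ones sediment abnormally and are thrown out. Dissolving whole flies in detergent preserves the signal.

Data can be trimmed with similar consequences. In genomes that don't recombine, slightly harmful mutations ride to high frequency with useful ones. An analyst who excludes high-frequency variants loses sight of those riders and credits too much change to adaptation. Reporting estimates with and without the exclusion exposes its influence.

**Exercise**

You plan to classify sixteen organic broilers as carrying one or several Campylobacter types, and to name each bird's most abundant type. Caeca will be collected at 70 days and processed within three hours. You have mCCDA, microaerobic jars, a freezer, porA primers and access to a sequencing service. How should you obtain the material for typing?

**Solution**

Any route that samples by appearance risks favouring certain types. Choosing distinct colonies would act like the centrifuge or the frequency limit, with confluent growth as the excluded portion. Mixed birds would be scored as singly colonised, sometimes under a minor type's name. Why types differ in pickability is unproven, but those missed often do grow on the plate.

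Even dozens of identical, unenriched picks cannot show which type dominates or how rare the others are. Use this procedure instead.

Mix the contents, freeze one portion and plate another. Harvest the entire plate. Extract DNA from this sweep and, by bead beating, from the frozen portion. Starting from a tenfold dilution, amplify the porA short variable region in triplicate and sequence deeply. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall. Classify the birds and rank their types from the direct reads, never calling a bird mixed on rare variants alone, since these may be errors or barcode cross-talk, and consult the sweeps to learn which types were culturable.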